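Dear student,

Bacterial mating is meant to deliver an editing plasmid to as many recipients as possible. Yet extra donors can mean fewer edited cells, because recipients lacking a protective gene are engaged repeatedly and die.

Similarly, chemists acidify certain peptide solutions to promote assembly before linking the molecules with light. Forced into a gel, they can link less well, probably through unsuitable packing. Both methods overshoot.

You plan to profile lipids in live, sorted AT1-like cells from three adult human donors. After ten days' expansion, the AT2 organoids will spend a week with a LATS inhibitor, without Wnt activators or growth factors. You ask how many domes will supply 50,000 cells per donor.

That calculation assumes the strongest push gives the most product, although force can spoil what it makes. Your doubled differentiation signal corresponds to the surplus donors or acid. For unknown reasons, it can leave compact, vacuolated organoids that resist intact dissociation, so you would probably grow too few domes.

AGER induction happens not to require withdrawal. Add the inhibitor, starting with 10 µM TRULI, to complete expansion medium for seven days. Expect remaining AT2 cells and mostly transitional AT1-like ones. Digest spare domes in TrypLE, inspecting every four minutes for up to thirty. The viability gain is unmeasured, so validate your AGER sort, count live positive singlets per dome, and divide 50,000 by that.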